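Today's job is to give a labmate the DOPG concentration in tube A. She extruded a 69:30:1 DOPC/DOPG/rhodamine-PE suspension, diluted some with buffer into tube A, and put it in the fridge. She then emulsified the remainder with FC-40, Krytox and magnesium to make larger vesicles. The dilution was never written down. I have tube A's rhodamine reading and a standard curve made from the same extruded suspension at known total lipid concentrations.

Using dye to count DOPG requires their ratio to match in sample and standards. That fails after droplet fusion and release, when rhodamine-PE is preferentially lost and DOPG gets underestimated roughly threefold. Tube A, however, was set aside before any oil was added, so it has the same composition as the standards. The ordinary calculation applies. I'll subtract the blank, confirm that the reading lies in the linear range, read total lipid from the curve, and multiply by 0.30. She can use that concentration without any retention factor.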